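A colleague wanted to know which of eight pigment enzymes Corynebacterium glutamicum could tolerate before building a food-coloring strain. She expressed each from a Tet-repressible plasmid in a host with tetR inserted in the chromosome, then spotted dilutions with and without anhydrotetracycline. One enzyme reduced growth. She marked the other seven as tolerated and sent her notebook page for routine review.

Every tested cell still contained TetR, which can restrain expression even with abundant inducer. The seven may simply have stayed below inhibitory levels. She should transform equal amounts of all eight plasmids into the parent lacking tetR and divide colonies per microgram by the empty vector yield. A reproducible ratio below about 0.01 indicates inhibition, provided that the same DNA transforms the uninduced TetR host normally. That cutoff comes from limited mycobacterial evidence, so she should calibrate it here with replicates and a known inhibitor.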